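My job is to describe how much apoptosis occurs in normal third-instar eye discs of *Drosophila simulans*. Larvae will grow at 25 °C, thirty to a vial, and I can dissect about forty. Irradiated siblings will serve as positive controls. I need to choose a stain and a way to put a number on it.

Crowding might stress the larvae and distort normal death, but thirty to a vial leaves plenty of food.

What bothers me is that I would be validating the method on an extreme case and using it on a mild one. Any assay can pass such a test while ordinary events stay below its detection limit. Bright irradiated discs could persuade me to trust empty untreated ones, and I would describe this species as having less death than it does.

In *melanogaster*, anti-cleaved Caspase-3 can detect induced death well yet miss dying progenitors just ahead of the furrow, which anti-cleaved Dcp-1 can reveal. Even there, some labs find Dcp-1 nearly blank, and nobody knows why. For *simulans*, I have only a suspicion to test.

So I'll compare the markers on untreated larvae before calling death low, starting Dcp-1 at 1:200. Both antibodies are raised in rabbit, which means separate sibling discs stained in parallel. I'll find the furrow with phalloidin and measure the labeled fraction of the anterior eye field, holding the settings and threshold constant. If neither stain shows much, I'll write that little apoptosis was detected with either marker under these conditions.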